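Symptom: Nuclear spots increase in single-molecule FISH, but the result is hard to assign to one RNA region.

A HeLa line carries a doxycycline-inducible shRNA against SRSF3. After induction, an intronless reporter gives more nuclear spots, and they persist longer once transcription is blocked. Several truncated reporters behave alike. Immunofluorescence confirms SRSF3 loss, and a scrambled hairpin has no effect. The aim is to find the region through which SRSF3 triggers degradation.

Possible cause: The cells may have lost decay capacity. Depleting SRSF3 in HeLa also reduces the NEXT complex (RBM7, ZCCHC8 and MTR4), which feeds RNA to the nuclear exosome. Reporters can then linger whether or not SRSF3 binds them. Neither SRSF3 staining nor a scrambled hairpin detects this.

Check: Before making more truncations, lyse wells induced alongside the imaged ones. Blot for the three NEXT subunits, SRSF3, RRP40 and a loading control, beside a dilution series of control lysate. The evidence for this loss comes from HeLa westerns and its size is unsettled, so measure it at your own induction time. Also assay a promoter upstream transcript in nuclear RNA, using RRP40 depletion as the positive control. Its accumulation points to a general defect.

Remedy: If NEXT is down, map the region in uninduced cells by comparing decay of intact and binding-site mutant reporters. Count cytoplasmic spots too, because poor export can also increase nuclear counts. Report the hairpin result as a direct or indirect effect on turnover, with NEXT loss stated as a candidate explanation.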